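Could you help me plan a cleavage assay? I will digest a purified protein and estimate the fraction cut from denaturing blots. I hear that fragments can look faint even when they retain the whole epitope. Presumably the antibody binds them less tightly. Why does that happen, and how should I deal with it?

Most people would lengthen the exposure, but that leaves the proportions just as skewed. Some antibodies do show plainly present fragments faintly, as with digested purified junctophilin-2. Weaker binding is a reasonable guess, though unequal amounts reaching the membrane would look the same. To see whether your protein is affected at all, blot and Coomassie-stain dilutions of one partial digest. Divide stain intensities by sequence masses and compare fragment-to-intact ratios between methods. If they agree, report your fraction cut. If they differ, test another antibody, and meanwhile compare each band only with itself across conditions.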